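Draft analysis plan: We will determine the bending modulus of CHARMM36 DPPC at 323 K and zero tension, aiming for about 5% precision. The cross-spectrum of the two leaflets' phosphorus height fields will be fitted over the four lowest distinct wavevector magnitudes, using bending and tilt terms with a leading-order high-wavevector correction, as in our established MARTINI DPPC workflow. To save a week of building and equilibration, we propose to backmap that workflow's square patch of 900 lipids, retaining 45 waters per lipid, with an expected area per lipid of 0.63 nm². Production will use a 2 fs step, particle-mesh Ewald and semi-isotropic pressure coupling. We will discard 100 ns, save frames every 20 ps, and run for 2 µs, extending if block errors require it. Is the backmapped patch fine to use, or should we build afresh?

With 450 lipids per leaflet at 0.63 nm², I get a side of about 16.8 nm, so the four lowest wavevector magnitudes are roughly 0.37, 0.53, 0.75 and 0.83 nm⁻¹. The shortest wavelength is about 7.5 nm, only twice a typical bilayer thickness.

At that scale I am leaning on the correction term, and a leading-order correction is dependable only while it stays modest. How many points could I afford to lose if it didn't? Bending, tilt and the correction make three unknowns, so four magnitudes leave one to spare. Losing the highest removes any test of the fit, and losing two leaves it undetermined, however long I run.

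Counting shows that the plan is fragile, but not that it fails, since the same count works in MARTINI. The missing fact had to be found by simulation experiment, and the evidence for it is still limited. In CHARMM36 DPPC the leaflets stop moving together at a wavevector about a quarter lower than in MARTINI, and this fit is usable only below roughly 0.74 nm⁻¹. I would have two good points and a marginal third.

Wavevectors fall as the square root of the lipid count, so twice as many lipids brings the fourth down to about 0.59 nm⁻¹. I would therefore build afresh with about 1,800 lipids at the same hydration, keeping the 2 µs run and its extension rule, because size alone won't guarantee 5%. Early in production I would plot the correlation between leaflets against wavevector, which would reveal any collapse within the fitted range. This size is specific to this lipid, force field and analysis.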